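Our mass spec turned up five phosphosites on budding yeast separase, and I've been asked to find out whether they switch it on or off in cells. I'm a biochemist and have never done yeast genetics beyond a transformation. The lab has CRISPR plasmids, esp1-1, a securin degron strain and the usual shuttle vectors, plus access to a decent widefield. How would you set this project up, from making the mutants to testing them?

I'd use CRISPR to make 5A and 5D/E alleles at the native ESP1 locus, then cross them into your degron strain, since securin can mask effects. ESP1 is essential, so edit a diploid, sequence the gene, and get help dissecting tetrads. Keep two independent isolates and check protein levels against identically tagged wild type.

Meanwhile, put the alleles on CEN plasmids with their own promoter into esp1-1, alongside wild type and empty vector. Spot dilutions at 25 and 37°C to check function.

For direction, spot the degron strains at 25°C with and without 500 µM auxin, adjusted so the control grows weakly. Residual securin probably activates separase without restraining it, so check that a CEN ESP1 plasmid worsens growth against empty vector. Only then read better growth as less activity and worse as more. Avoid pds1Δ, which can be sick with both.

Confirm by releasing from alpha factor with and without auxin, filming spindle elongation every minute and blotting for Scc1 cleavage (less sensitive) every 10.

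Less active 5A and more active 5D/E suggest activation, and the reverse suggests inhibition. Matching defects are inconclusive, because mimics often fail. Split the sites once you have a phenotype.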